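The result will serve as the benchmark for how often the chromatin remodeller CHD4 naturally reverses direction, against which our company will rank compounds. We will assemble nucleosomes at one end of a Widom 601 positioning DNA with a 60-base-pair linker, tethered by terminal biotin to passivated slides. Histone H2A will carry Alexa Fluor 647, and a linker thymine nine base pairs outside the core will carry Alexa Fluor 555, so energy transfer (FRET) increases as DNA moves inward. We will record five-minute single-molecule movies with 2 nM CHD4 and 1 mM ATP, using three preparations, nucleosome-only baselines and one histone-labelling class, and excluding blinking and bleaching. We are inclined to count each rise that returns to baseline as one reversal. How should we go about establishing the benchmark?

A rise that returns to baseline could come from the dyes alone, since both can blink and Alexa Fluor 555 can brighten beside a bound protein. However, we exclude blinking and bleaching, and donor brightening alone would not give the opposing donor and acceptor changes expected of movement. The nucleosome-only baselines cover spontaneous unwrapping, while passivation and a terminal tether should limit surface interference.

The donor is also a bulky, charged attachment on the DNA that CHD4 has to move. It starts nine base pairs outside the core, so about three nanometres of inward travel brings it to the first histone contacts. Further sliding rotates that thymine through positions facing the octamer, where there is little room for a dye. If it resists entry, CHD4 could stall and the DNA could slip or be driven back. We would then record real backward motion caused by our label, although results on whether entry-side dyes impede sliding differ between laboratories. Nucleosome-only baselines would miss this because nothing drives the dye inward, and all three preparations would share it. We could end up ranking compounds by how they affect CHD4 at an artificial obstacle.

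Even if the dye passes freely, FRET rises only until its closest approach to the H2A acceptor. Continued travel around the octamer can lower the signal again, so a return need not mean reversal. Selecting one labelling class does not remove that ambiguity. A donor at the short, exit-side DNA end would avoid both problems, because it initially moves away from the histones and acceptor. There, sliding lowers FRET and reversal restores it.

We should therefore not count the present excursions as natural reversals. Dye obstruction is a credible risk of uncertain size, but we can be confident that this construct alone cannot exclude it. We should build the benchmark on exit-labelled nucleosomes, counting ATP-dependent FRET recoveries per unit of active remodelling time within the measurable range, after confirming by native gel that they slide like unlabelled nucleosomes.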